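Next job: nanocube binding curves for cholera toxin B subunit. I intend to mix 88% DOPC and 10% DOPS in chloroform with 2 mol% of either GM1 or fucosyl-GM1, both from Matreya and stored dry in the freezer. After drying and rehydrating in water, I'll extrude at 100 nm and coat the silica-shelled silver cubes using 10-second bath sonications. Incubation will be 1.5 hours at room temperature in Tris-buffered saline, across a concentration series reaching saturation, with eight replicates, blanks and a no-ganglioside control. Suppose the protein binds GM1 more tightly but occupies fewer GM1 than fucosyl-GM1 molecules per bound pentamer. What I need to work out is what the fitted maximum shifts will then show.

The plasmon shift reports protein mass near the cube surface. Reading a plateau as a receptor count comes from simple systems in which each protein occupies one independent site. Your pentamer can gather up to five mobile gangliosides, so that assumption does not hold. The shift still counts bound protein, though, and with the same protein and cubes, the plateau should scale with accessible ganglioside divided by the number occupied per pentamer. Affinity mainly sets the concentration needed to get there.

That comparison requires equal amounts of intact receptor, so degraded GM1 could lower its plateau. However, gangliosides are stable when stored dry and frozen, and brief sonication and 1.5 hours in near-neutral buffer should not remove their sialic acid. If occupancy were three for GM1 and four for fucosyl-GM1, you would have to lose a quarter of the GM1 selectively just to erase the difference. Nothing in your handling makes that likely.

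The method also needs room for the protein to bind. At roughly 0.7 square nanometres per lipid, 2 mol% gives one ganglioside per 35 square nanometres. A randomly packed pentamer needs roughly 60 square nanometres, so space becomes limiting at around two gangliosides per pentamer or fewer. Crowding could narrow the difference at low occupancy, but both surfaces would have to approach that limit to hide it, and it would not be expected to reverse the order.

Under your supposition, expect GM1 to give the larger fitted maximum shift, because the same supply of ganglioside accommodates more pentamers when each takes fewer. After background subtraction, the GM1 to fucosyl-GM1 plateau ratio should approximate the inverse ratio of their occupancies at saturation, or 1.3 in the example above. GM1's tighter binding is a separate property, which should appear as a lower half-saturating concentration.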